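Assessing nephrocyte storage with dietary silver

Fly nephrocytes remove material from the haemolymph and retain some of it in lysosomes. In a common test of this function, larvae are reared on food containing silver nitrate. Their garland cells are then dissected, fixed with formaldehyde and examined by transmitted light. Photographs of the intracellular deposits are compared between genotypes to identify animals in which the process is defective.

The deposits should be developed before photography. Left unexposed, they may be yellowish and hard to see, which understates storage and obscures differences between genotypes. Ultraviolet light browns them lastingly. After focusing in brightfield, expose each cluster to a mercury lamp through the DAPI filter for about 10 seconds, then photograph it in brightfield. All specimens require an identical dose, however blank they appear, because colour reflects light history as well as silver. The best duration is not established, so confirm on a spare control that longer exposure adds no darkening.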